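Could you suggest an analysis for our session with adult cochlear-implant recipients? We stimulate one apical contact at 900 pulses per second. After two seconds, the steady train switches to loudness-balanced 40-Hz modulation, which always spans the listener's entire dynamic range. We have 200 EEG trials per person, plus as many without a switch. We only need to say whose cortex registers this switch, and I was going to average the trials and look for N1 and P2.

Your averaging plan fits the question. The change response misleads when it is used to find depth thresholds in implant users, because it usually disappears at shallower depths that are still encoded. That calls for a steady-state analysis. Your modulation always covers the full range, where most users do show a change response, and detecting the switch is all you ask.

Interpolate across the pulse artifacts if your sampling resolves them, then filter at about 1–20 Hz. Use Cz against the mastoid opposite the implant. Extract epochs from −100 to 500 ms around the switch, correct the baseline, reject blinks and average.

Set N1 and P2 windows beforehand, near 100 and 200 ms. Calculate the difference between their mean voltages in every trial, and compare switch with no-switch trials by permuting the labels. Accept a response at p < 0.05 if its waveform looks physiological and repeats in random halves.

Describe positive results as detection of a change, since the first dip in current could suffice. Treat negative results as inconclusive.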